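About four days after antibiotics end, a mouse's gut bacterial load is back to normal, transplant or no transplant. Tube-fed donor communities need roughly a week to establish. Had I measured only load, I'd have started experimenting on an incomplete community.

My other reading concerns Arabidopsis chromosomes that seem mended in the first meiotic division but shatter in the second, probably once sisters stop holding the fragments together. Both readouts give reassurance ahead of the real test.

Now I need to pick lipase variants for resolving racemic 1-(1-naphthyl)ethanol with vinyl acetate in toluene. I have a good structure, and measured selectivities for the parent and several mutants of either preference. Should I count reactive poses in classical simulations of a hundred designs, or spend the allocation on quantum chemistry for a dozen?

A reactive pose is another early reassurance, blind to whatever fails afterwards. It's my bacterial load, and acyl transfer is my second division. The naphthyl group sits just beside the attacking oxygen, so crowding could change sharply as the bond forms. Since either enantiomer could suffer, I can't predict the error's sign.

With aryl groups on the reacting atoms, epoxide hydrolase counts fall to chance despite heavy sampling, apparently because clashes and orbital alignment tell only at the transition state. My enzyme differs and my ring is further off, so this is only a suspicion.

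I'll plan on the dozen, comparing both enantiomers' transition states in DFT clusters of 300–350 atoms. First I'll put the measured mutants through both methods. The clusters must recover the reversals, and counting gets to eliminate designs only if it recovers them too.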